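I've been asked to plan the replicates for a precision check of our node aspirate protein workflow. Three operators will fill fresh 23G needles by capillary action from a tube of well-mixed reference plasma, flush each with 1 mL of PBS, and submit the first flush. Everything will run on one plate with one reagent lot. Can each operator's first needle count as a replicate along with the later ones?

Lot-to-lot drift would be the standard concern, but there is only one lot. What catches my eye is treating successive tiny collections as interchangeable. If taking one changes what the source yields to the next, an order effect gets counted as random error, and heavy dilution can leave the poorest collection unreadable.

Real nodes seem to behave that way. First passes give thinner, more erratic profiles than second ones, perhaps because the initial puncture loosens the tissue. Whatever the explanation, though, that is a difficulty in getting fluid out of tissue. These needles dip into uniform liquid, which is just as available to the first as to the last.

So the first needle counts. I'll ask for six needles per operator, process all eighteen alike, and randomise their well positions. Then I'll estimate variation within and between operators for each quantifiable protein, using every needle, and report it as the precision of the bench steps.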